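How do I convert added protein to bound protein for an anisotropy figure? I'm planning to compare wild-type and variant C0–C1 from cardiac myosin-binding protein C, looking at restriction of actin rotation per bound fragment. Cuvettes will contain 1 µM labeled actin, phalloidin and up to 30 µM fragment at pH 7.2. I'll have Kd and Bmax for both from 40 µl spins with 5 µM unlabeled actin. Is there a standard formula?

Run the spins on the same mixture you put in the cuvette, for both proteins. That means 1 µM labeled actin with phalloidin, in the same buffer at the same temperature, all the way to 30 µM fragment. Going up to 200 µl keeps your usual amount of actin per tube. The formula is then occupancy = moles of bound fragment / moles of pelleted actin.

Calculating from your constants is risky. Human C0–C1 binds dilute, labeled, stabilized actin at around half the level they would predict, for reasons still unknown. That is established on rabbit skeletal actin at pH 8.0, so overlay prediction and measurement to see what happens at 7.2. The longer C0–C2 fragment does follow prediction over its effective range, which means you can't assume related proteins share an error that cancels. Your variant could appear to act differently merely because its occupancy is miscalculated by a different amount.

At your pH, also check for bundling, which these fragments can cause at high binding ratios. Then draw the figure with measured occupancy on the horizontal axis.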